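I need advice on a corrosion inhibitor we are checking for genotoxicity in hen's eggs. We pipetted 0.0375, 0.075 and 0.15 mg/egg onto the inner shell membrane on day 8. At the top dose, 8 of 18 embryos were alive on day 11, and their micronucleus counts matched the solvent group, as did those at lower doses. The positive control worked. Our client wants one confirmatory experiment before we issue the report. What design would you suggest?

Most people would repeat the run, or dose on days 8, 9 and 10 to get more compound in. A straight repeat keeps the same blind spot, which is that day-8 embryos can die at doses too low to raise micronuclei. Repeated dosing can increase the total without any proven improvement in detection. Because your inhibitor is strongly toxic below 1 mg/egg, give it once on day 9 instead.

1. Begin with a day-9 range-finder, on which everything else depends. You could try 0.15, 0.3, 0.6, 1.2 and 2.4 mg/egg if solubility allows, which takes you past ten times your current limit. Tolerance may be around double to tenfold, and you lose that advantage by carrying over your present doses.
2. Pick at least three doses, topped by the highest that gives 40% viability or more. Include solvent and positive controls, and set up to 18 eggs for the toxic levels.
3. Apply on day 9 and bleed on day 11. Do not shift sampling later. Count micronuclei in 1,000 erythrocytes per egg from six surviving eggs in each group.
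4. Calculate √x + √(x+1) for each count x, and average those values.
5. Compare each control with its own history. The solvent mean cannot exceed its historical mean by more than two standard deviations, and the positive control cannot fall short of its historical mean by more than two.
6. Look for a treated mean above the historical solvent mean plus four standard deviations, or significance in a one-sided umbrella Williams test at P < 0.05. Before calling a positive, verify that the rise is outside the historical range and is dose-related or reproducible.

Tell the client that this follow-up has a small evidence base and that nobody has established why older embryos tolerate more. Step 1 will show whether they do for this inhibitor. Hold the negative report until the retest is in.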